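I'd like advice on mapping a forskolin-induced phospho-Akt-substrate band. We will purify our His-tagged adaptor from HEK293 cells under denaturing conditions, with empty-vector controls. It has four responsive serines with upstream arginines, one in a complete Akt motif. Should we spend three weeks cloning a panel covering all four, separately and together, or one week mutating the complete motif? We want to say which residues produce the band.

Most people would worry about a similarly sized protein contaminating the band, but your denaturing purification and empty-vector controls address that.

My concern is that the quicker plan eliminates three candidates on a fixed criterion before testing any. When some real cases lack the required property, they are lost as a class, and the survivor makes the criterion look sound. Metabolite analysts meet this when a default intensity filter keeps a compound's strong main ion but throws out the faint companions needed to work out its mass.

In your experiment, the complete motif is the conspicuous signal, and the other serines are what gets filtered away. You would probably undercount the detected sites. If the mutant still blotted well, you might even dismiss a serine that really is phosphorylated.

Take the three weeks. It is a known property of these antibodies that they can recognise PKA-type sites with no arginine at −5. With several basic sites responding, expect the band to survive one substitution, though motif fit cannot tell you how strongly. Compare wild type, the four singles and the quadruple mutant, with and without forskolin. Normalise to recovered adaptor, then divide each mutant's stimulated-minus-basal signal by that of wild type. If the quadruple reaches background, restore its serines one at a time to learn which ones the antibody sees.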